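Whatever sits behind an intact barrier can seem unresponsive, simply because nothing you add touches it. Think of staining nematode larvae. Antibodies enter only after the outer cuticle is partly digested, and some strains open within minutes while others hold out for half an hour. Nobody knows why. Give them all one short digestion, and a mutant may appear to lack a protein that it has. You cannot read permeability from a genotype.

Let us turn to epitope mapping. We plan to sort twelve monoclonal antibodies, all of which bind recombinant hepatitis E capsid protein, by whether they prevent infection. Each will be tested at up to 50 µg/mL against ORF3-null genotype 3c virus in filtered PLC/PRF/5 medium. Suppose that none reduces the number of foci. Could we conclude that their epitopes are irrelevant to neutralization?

Notice that a genotype is our only evidence of exposure here too. The capsid stands where the worm's internal cells stood, and a viral envelope would be the cuticle. Behind it, important and unimportant epitopes would score alike, and we could throw away our best antibodies.

And the envelope is there. Although ORF3 normally drives envelopment, PLC/PRF/5 cells release the null mutant in nearly normal amounts, still wrapped in membrane. You could not have deduced that, since A549/D3 cells release hardly any.

With worms you stop partway, to keep the animal together. Here you want the covering gone, just as for wild-type virus. Incubate the supernatant in 1% sodium deoxycholate for 2 hours at 37°C, then collect the virus on a 50 kDa ultrafilter. On iodixanol, its RNA peak should move from about 1.17 to 1.24 g/mL. Retitrate by foci, confirm that a known positive serum neutralizes, and then classify your twelve antibodies.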